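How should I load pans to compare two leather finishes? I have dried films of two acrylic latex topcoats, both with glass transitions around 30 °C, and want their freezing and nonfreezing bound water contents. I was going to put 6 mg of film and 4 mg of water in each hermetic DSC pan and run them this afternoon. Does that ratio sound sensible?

Immerse weighed, equally thick pieces in plenty of deionized water for seven days before you load any pans. That matters much more than the ratio. An afternoon probably gives water too little time to enter the film, even with thermal cycling. You could miss the freezing bound water entirely and underestimate total bound water by up to about half.

Seal each soaked piece and take total water as its loaded mass minus its dry mass. Heat, cool and heat between −60 and 60 °C at 5 °C/min, then analyze the next cooling scan. Free water freezes sharply near −20 °C, and freezing bound water appears around −40 to −50 °C.

Divide each peak's heat by a stated crystallization enthalpy. The customary 334 J/g inflates total bound water, since water at −20 °C releases only about 290 J/g. Subtract both water masses from the total to get nonfreezing water, and report everything per gram of dry polymer.

The week rests on a few related acrylics, so weigh spare pieces daily to see whether your finishes level off.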